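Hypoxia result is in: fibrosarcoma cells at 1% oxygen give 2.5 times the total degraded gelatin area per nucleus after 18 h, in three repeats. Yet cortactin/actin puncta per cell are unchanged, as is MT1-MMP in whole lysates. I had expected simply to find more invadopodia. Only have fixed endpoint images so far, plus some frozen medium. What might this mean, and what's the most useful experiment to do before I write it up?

Each invadopodium may be degrading more, or they may be turning over faster. Degraded area accumulates over 18 h, whereas puncta are a snapshot, so your results don't conflict. Total MT1-MMP also says little about how much reaches the surface or leaves on vesicles. The other good candidates are released proteases degrading gelatin away from cells, or cells moving further and leaving more holes behind.

First, split your existing images with an actin mask, provided the cells are sparse. Measure degradation beneath cells per degrading cell, and outside them per cell-free area, since the total can hide a larger change in one compartment. Larger or darker holes under puncta suggest greater activity and trails suggest migration. Diffuse loss or scattered distant spots, above a cell-free blank, could be secretion, though fixed images can't exclude footprints. Check that cell densities match and lower nuclear counts aren't inflating the ratio.

The most useful experiment is then live imaging on the same gelatin with Lifeact or tagged Tks5, at 1% and normal oxygen. Take frames every 3 to 5 minutes for several hours, and measure puncta formation, lifetime, gelatin loss per punctum and cell speed. More distant spots without faster movement argues against extra travel. Maintain hypoxia on the stage, since HIF-1α decays within minutes of reoxygenation. If you can't, precondition the cells for about 16 h, replate onto fresh gelatin for 3 to 4 h with equilibrated medium, and fix immediately.

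Run the frozen medium on a zymogram, normalised to cell number and beside unconditioned medium. More active MMP-2 would point to MT1-MMP activity, which I'd follow up with surface biotinylation. If distant degradation rose, also blot pelleted vesicles from serum-free medium for MT1-MMP and CD63.

You can already write that hypoxia increases degradation without a detectable change in endpoint puncta number.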